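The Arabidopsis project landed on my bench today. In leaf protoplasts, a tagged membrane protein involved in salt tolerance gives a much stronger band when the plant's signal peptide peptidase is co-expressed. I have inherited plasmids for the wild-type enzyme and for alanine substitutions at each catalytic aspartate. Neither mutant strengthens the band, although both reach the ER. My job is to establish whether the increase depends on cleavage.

A quick write-up would say that two dead enzymes prove a need for cleavage, and it could be crediting proteolysis for simple physical protection. If the target is sheltered by binding at the aspartates, both substitutions would destroy that shelter along with catalysis.

So I will make several PAL-motif variants, which leave the aspartates alone, and choose one with normal abundance and location but no activity on a known substrate. The supporting evidence comes from one mammalian pair, so I must validate this in protoplasts myself.

For each mutant, I will divide its gain in normalized target over empty vector by the wild-type gain, reporting uncertainty across independent preparations. Alongside that, I will pull down the target and measure bound protease per unit recovered.

A PAL ratio close to one would make cleavage unnecessary, and weak binding by the aspartate mutants would then suggest protection at the active site. Should every inactive variant lose the increase, I will favor proteolysis only if they still bind. Otherwise, I will report the mechanism as unresolved.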